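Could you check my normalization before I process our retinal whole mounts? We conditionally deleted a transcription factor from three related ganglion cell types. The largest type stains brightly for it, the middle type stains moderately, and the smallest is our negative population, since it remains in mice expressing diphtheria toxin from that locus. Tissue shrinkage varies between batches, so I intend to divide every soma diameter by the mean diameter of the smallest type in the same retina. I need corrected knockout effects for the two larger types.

Your reference cells may shrink too, and dividing by them would hide part of the effect. A weakly active locus can make too little toxin to kill while supplying enough factor to support growth. Even your smallest type could therefore become smaller after deletion.

First measure its transcript by fluorescent in situ hybridization, subtracting background per cell and checking against knockout tissue. If signal is present, drop the ratio. Process both genotypes together and compare absolute diameters in matched regions, including batch in the model. Evidence across factors is thin, so measure the reference type's shift directly.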